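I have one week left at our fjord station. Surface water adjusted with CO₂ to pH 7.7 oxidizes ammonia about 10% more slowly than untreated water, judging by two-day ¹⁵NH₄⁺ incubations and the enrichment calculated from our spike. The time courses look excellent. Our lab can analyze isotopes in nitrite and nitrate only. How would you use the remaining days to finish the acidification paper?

I would repeat the comparison with labeled nitrite alongside. Regenerated ammonium dilutes your spike, and stronger dilution under CO₂ could mimic a 10% inhibition while leaving excellent time courses. A decrease that small can vanish when measured independently.

For both treatments, pair ¹⁵NH₄⁺ plus unlabeled nitrite with ¹⁵NO₂⁻ plus unlabeled ammonium, at matched concentrations. Take four samples, starting at zero, for nitrite and nitrate concentrations and labeling. Clear nitrite from nitrate samples with sulfamic acid.

From the ¹⁵NO₂⁻ bottles, calculate:

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻]/(f × Δt).

Here f is nitrite's mean ¹⁵N fraction over the interval Δt. This assumes nitrite has no other sources or sinks, so check that its lost label reaches nitrate. Also compare first-order constants if ammonium is subsaturating or differs between treatments.

Write "inhibition" only if these bottles show the decrease too. If nitrite turns over too slowly to tell, publish apparent rates and explain that unequal dilution could account for the difference.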